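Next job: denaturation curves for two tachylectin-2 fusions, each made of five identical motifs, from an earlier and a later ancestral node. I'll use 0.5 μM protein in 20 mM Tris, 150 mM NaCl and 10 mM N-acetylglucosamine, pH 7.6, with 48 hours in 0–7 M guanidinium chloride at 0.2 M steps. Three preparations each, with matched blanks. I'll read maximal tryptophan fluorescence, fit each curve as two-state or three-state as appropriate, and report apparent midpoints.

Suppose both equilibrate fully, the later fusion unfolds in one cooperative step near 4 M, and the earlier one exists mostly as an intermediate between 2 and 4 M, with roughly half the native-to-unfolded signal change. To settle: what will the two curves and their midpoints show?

Tryptophan fluorescence reports the local environment of the indole rings, including solvent exposure and nearby quenchers, so it is worth asking what else could produce a step. Your blanks remove background from guanidinium and sugar, while the direct solvent effect on tryptophan gives gradual baseline slopes. Neither should mimic half the total amplitude followed by a plateau.

Loss of bound N-acetylglucosamine could also change emission, and binding will stabilise the native state. However, both proteins see the same sugar concentration, and you have stipulated a real intermediate. This makes the midpoints specific to your buffer without changing the expected shapes. Fluorescence alone won't tell you whether that intermediate is monomeric or associated.

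Could the intermediate be hidden? That would require it to fluoresce like the native or unfolded protein, whereas yours lies halfway between. With about ten points across its range, it should be well resolved. Without it, you would see one continuous transition with no shelf.

Expect the later fusion to give a single sigmoid with an apparent midpoint near 4 M. The earlier fusion should give two steps of similar amplitude, separated by a plateau or shoulder between about 2 and 4 M. Fit it as three-state and report both midpoints, the first around or somewhat below 2 M and the second around or somewhat above 4 M. Its overall half-signal point, roughly 3 M, falls on the plateau and marks neither transition. The earlier protein thus loses its native state sooner, although its intermediate may persist as far as the later protein's native fold does.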